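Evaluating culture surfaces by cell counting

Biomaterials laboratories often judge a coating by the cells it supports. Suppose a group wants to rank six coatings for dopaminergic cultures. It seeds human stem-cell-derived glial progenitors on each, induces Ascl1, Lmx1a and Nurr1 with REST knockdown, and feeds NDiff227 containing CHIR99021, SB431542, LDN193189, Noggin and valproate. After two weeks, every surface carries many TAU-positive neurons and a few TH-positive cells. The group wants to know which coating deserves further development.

TH counts from converted glial progenitors depend strongly on the medium, even when total neuron counts hardly move. NDiff227 with this cocktail holds TH efficiency to roughly a tenth of what is attainable, leaving so few cells that counting noise can obscure differences between coatings.

The medium should therefore be matched to the starting cell first. Doxycycline is added at 2 µg/mL the day after transduction and maintained. On day 3, glial medium is replaced with B27/Neurobasal containing 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP. The entire cocktail is omitted, above all CHIR99021. Coatings are then compared on day 14 by TH-positive cells per well and per TAU-positive neuron. DDC supports identity, while Ki67 and GFAP reveal the glia that keep growing.

Because this guidance rests on few replicates, it should be verified on one reference coating, crossing bases with full, CHIR99021-free and no cocktail across independent batches. It does not extend to adult fibroblasts, which prefer N2 in 1:1 DMEM/F12:Neurobasal with the cocktail minus valproate.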